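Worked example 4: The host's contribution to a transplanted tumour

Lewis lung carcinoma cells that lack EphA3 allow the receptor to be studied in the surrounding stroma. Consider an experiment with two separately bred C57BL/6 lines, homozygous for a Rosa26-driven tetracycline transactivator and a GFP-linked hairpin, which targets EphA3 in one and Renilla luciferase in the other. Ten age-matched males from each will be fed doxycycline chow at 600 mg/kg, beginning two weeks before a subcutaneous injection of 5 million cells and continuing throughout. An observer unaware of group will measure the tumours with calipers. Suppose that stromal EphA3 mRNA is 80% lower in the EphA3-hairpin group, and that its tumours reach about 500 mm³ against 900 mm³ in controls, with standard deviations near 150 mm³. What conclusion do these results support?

I start with what differs between the groups. Both receive the same tumour cells and doxycycline, and both express the transactivator, GFP and a hairpin. Doxycycline's own effects on tumour growth and the general burden of hairpin expression are therefore matched. The tumour cells carry neither EphA3 nor the hairpin, so the manipulation acts through the host, and the 80% fall in stromal mRNA indicates that induction worked.

I do wonder about the separate breeding, since colonies can diverge genetically or in their microbiota. To explain this result, though, that divergence would have to cut tumour volume by about 44%, or 400 mm³, which is roughly 2.7 standard deviations. These are age-matched males on the same inbred background, carrying matched constructs and given a large inoculum of an aggressive syngeneic tumour. I could believe a modest colony effect, but nothing here suggests one that large. Comparing the lines without doxycycline would test it directly.

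I also consider whether the EphA3 hairpin silences something else, which the Renilla control cannot exclude. It would have to suppress an unintended gene strongly enough to nearly halve tumour growth. That is possible, but less likely than an effect of the intended target, which is demonstrably reduced and belongs to a receptor family involved in vascular and stromal organisation. A second hairpin would strengthen the attribution, but its absence does not reverse my reading.

I conclude that the results support a role for host EphA3 in promoting Lewis lung tumour growth, consistent with an action in the stroma. Knockdown gives tumours about 44% smaller, with a 95% confidence interval for the difference of roughly 260 to 540 mm³. Because knockdown is body-wide and begins before injection, I would leave open which host cells are responsible and whether they aid establishment, later growth or both.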